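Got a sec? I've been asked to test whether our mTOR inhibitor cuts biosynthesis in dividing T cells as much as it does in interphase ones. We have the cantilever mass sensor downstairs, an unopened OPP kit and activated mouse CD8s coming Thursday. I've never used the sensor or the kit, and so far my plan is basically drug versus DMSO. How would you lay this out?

Start with OPP, which compares protein synthesis in mitotic and interphase cells within one tube.

1. On Thursday, use cycling cells (two to three days after activation, with IL-2) to pilot the staining.
2. Give drug or DMSO for 30 minutes and two hours, since longer treatment shifts the cell cycle. Confirm inhibition with phospho-S6 and phospho-4E-BP1.
3. Add 20 µM OPP for the last ten minutes. Include no-OPP and cycloheximide (100 µg/mL) controls.
4. Stain for viability, fix, permeabilise and click, then stain phospho-H3 and DNA. Add PE antibodies after clicking, because copper damages PE.
5. Collect 1,000 mitotic events per sample, and compare background-subtracted drug/DMSO ratios in mitosis and G2 across three mice.

Book sensor training for later, since it measures net growth but catches few mitoses. Solutes entering as cells swell in early mitosis may mimic growth there, so repeat those weighings with 10 µM EIPA to block swelling, checking that it leaves OPP unchanged.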